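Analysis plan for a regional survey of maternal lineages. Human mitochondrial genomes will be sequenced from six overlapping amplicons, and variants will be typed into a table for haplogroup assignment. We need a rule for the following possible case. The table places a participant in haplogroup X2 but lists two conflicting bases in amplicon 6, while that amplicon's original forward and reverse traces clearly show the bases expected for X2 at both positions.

We will correct the table from the traces. When an amplicon's actual reads conflict with the rest of a genome, it can be the only one from the right sample, and both it and an informative majority segment need retesting from stock. In this case the reads of all six amplicons agree, and the discrepancy exists only in the typed record, so further PCR has nothing to resolve. We will log the two corrections, proofread the participant's remaining entries, rerun the assignment, and include the genome as X2.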